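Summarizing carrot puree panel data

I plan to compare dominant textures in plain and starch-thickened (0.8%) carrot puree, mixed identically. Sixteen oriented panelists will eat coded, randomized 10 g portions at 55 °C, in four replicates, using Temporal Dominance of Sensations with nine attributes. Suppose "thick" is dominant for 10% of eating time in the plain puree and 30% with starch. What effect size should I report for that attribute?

Temporal Dominance of Sensations records which attribute holds a panelist's attention at each moment, so the natural effect size is the difference in the share of eating time. Those shares compete, meaning that "thick" can gain time because another sensation fades. That would matter if you were estimating thickness intensity, but your question is which textures dominate, and the shares measure that directly.

For each tasting, divide the time that "thick" was dominant by the eating time. Average the four replicates for each panelist and puree, then subtract plain from starch to get 16 paired differences. The 95% confidence interval is their mean plus or minus 2.13 times their standard error, with 15 degrees of freedom. A standardized effect size would require the standard deviation of those differences, so it cannot be calculated from the two means alone.

Report that starch increased the share of eating time dominated by "thick" by 20 percentage points, from 10% to 30% (three times the share), together with that confidence interval.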